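A quick look at antibody-purified HIV envelope protein could persuade you that cells fill nearly all its sugar attachment sites. Yet the antibody can pass over molecules with missing sugars, possibly because they fold badly. Repeating the purification repeats the error. Any recovery step with a preference yields a sample shaped by that preference.

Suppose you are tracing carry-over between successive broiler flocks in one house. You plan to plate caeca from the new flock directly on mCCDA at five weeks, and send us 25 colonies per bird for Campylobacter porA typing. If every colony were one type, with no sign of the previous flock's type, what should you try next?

Your colonies would reach us through a selective step, so a negative might reflect the selection. Like the antibody, picking recovers a subpopulation, perhaps the types that form discrete colonies. You could dismiss carry-over while the old type was thriving.

We advise against simply sending more colonies. Even without enrichment, dozens of identical picks neither identify the dominant type nor exclude abundant others, which often grow on the same plate.

Freeze part of each mixed caecal sample at collection. Send it with a sweep of the whole plate, including confluent areas. We will amplify the porA short variable region in triplicate, alongside blanks, and sequence deeply. Look for the earlier type in both datasets: the direct reads estimate its share, and the sweep shows whether it grew.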